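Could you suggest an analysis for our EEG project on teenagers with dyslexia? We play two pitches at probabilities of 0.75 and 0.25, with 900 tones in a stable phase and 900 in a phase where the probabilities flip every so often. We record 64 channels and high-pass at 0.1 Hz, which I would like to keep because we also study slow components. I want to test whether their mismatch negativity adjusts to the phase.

A phase difference in mismatch negativity is smaller than the mismatch itself and has about twice the measurement error, so trial counts that suit one can fail for the other. Your filter also leaves drift, which makes retaining trials the priority.

Accept pitch changes after at least two identical tones as deviants in both phases, and use the third tone of each run as the standard. With minimum run k, expect about 900(0.75ᵏ × 0.25 + 0.25ᵏ × 0.75) deviants per phase. That is 169 for two, against 54 for the commonly used five, and means roughly 40% less error. Verify the counts in your stimulus files.

Preregister this as primary, covering central electrodes around and just before 200 ms. Rerun with five, reading a similar estimate with a broader confidence interval as a sign of low power, however clear the overall mismatch. Finally, match preceding run lengths across phases to test for repetition effects. Report both checks, because the recommendation derives from one paradigm in young men.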